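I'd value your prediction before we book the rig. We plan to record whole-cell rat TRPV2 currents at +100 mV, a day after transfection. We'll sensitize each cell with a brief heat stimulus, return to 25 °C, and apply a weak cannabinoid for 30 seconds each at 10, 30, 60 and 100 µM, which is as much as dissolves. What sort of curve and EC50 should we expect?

The detail I'd focus on is that the clock decides when you change concentration. If a process is slower than the schedule, every reading falls below its true endpoint, and later readings also include growth left over from earlier steps. The horizontal axis then represents elapsed time as well as dose.

Your heat stimulus should make the currents much larger, but at 25 °C they can need more than a few minutes to settle. We don't know the cause. I'd expect a continuous climb with no flat treads, and points that underestimate steady state. You might conclude that the compound can't saturate within its soluble range, and I wouldn't trust any fitted EC50. As this behavior is documented for a single cannabinoid, one prolonged application will tell you whether yours shares it.

Unless it levels off quickly, change the recording temperature. Keep your priming, as one agonist-free ramp to about 60 °C, but come down only to a subthreshold 42 °C and remain there throughout. Let the baseline stabilize, hold each of your four concentrations until the current stops rising, and subtract that warm baseline before fitting.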